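Someone probing a surfactant film with neutrons would ordinarily assume that swapping hydrogen for deuterium leaves its structure alone. In some polymer mixtures, however, buried layers appear with two isotope combinations and not a third, possibly through altered assembly. A fit requiring one structure may accommodate this by misdescribing the surface.

Similarly, a protein model can specify zinc where the crystal holds manganese. Manganese has fewer electrons, so refinement compensates by lowering the site's occupancy or making the atom seem more mobile. In each example, the unquestioned part of a model exports its error to the fitted part.

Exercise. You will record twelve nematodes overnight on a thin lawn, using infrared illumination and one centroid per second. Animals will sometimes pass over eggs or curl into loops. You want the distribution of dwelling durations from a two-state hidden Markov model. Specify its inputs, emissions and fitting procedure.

Solution. The part most likely to go unquestioned is the emission shape. If it excludes observations that really occur, other quantities must account for them. Gaussian emissions correspond to the common structure or the zinc, and state assignments to the surface or the occupancy. An egg that briefly displaces the centroid becomes a roaming episode, so long dwelling bouts vanish from the distribution. Log-like transforms leave this weakness intact.

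The analogies locate the problem, but the recipe is particular to tracking. Use Student's t emissions with five degrees of freedom. Iterate with pooled covariance and a switching probability fixed near 1/86,400, then estimate separate covariances and rates in one last pass. Report that penalty, since durations depend on it. As inputs, take asinh-transformed speed and acceleration, whose correlation distinguishes dwelling, plus a reversal flag to replace the unreliable turning angle.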